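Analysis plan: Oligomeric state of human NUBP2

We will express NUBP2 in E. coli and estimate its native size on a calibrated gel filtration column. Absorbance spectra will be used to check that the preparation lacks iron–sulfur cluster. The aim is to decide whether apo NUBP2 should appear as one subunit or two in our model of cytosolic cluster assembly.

A quick reading could label NUBP2 a permanent dimer and overlook a cluster-dependent switch. Recombinant NUBP1 can purify as a colorless dimer yet becomes monomeric after chelation. Whether NUBP2 does so is unknown, but it has the corresponding C-terminal cysteines.

Our primary comparison will therefore use untreated protein, protein held overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid with 25 mM MOPS (pH 7.0), a mock matched for ionic strength, and a folded mutant lacking both cysteines. All will be sized at one concentration in 5 mM DTT.

After removing chelator, we will incubate treated protein and mutant overnight under anaerobic, reducing conditions with up to 12-fold FeCl3, with and without Na2S. Size, iron and sulfide will be measured straight after desalting. Pairing will count as cluster-driven only if it needs sulfide and the intact site. Pairing with iron alone will prompt a donor-protein test.

We will enter a monomer in the model if chelation and mutation both yield one and the mock does not. Otherwise, we will examine folding, free thiols and residual metal before making the entry.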